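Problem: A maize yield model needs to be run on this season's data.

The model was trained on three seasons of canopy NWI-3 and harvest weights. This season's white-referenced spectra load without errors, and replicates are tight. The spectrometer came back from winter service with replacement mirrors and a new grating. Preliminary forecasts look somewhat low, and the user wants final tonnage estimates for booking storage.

**Possible cause:** The model learned the old optics' scale. Replacement optics can move NWI-3 in spite of a white reference, and an upward shift reads as drier, lower-yielding maize. Evidence is limited, so neither direction nor magnitude can be assumed.

**Remedy:** Convert the inputs before forecasting.

1. Find overlap readings from before the service, or obtain a unit with the former configuration that is known to agree with the old readings.
2. Collect simultaneous pairs over plots spanning the model's moisture range, keeping panel, height, field of view, and smoothing alike.
3. Chart old minus new against each pair's mean. Add a constant difference to this season's indices, or fit a Deming regression if the difference trends.
4. Verify on unused plots, preferably another day's, that corrected differences average near zero.
5. Rerun the model, carrying calibration error into the tonnage interval.

**If pairing is impossible:** State that season and service effects cannot be separated, and base storage on ear counts and kernel sampling. Plots can still be ranked within a session.

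**Prevention:** Schedule the overlap before the next refit.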